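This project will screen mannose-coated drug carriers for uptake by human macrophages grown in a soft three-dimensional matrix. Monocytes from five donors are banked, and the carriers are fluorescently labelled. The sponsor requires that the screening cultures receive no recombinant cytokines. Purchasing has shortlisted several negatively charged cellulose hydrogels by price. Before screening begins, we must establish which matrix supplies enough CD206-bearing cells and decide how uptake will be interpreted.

The primary matrix will be phosphorylated nanofibrillar cellulose. Price and charge are poor guides, because the anionic group itself strongly affects induction. Phosphate can be expected to make about four fifths of cells positive, whereas the usual commercial carboxylate gives about half as many and sulfate fewer still. This rests on few donors and one phosphorylated material, so we will qualify our supply as follows.

1. Obtain 0.5% phosphorylated wood nanofibrils with about 0.84 mmol/g of phosphate. Multiplying by 0.162 gives a degree of substitution near 0.14.
2. Choose a carboxylated comparator of similar substitution, and adjust its solids to match storage modulus at 37°C. Equal concentrations would give unequal stiffness.
3. Autoclave at 121°C for 15 minutes.
4. Using a positive-displacement pipette, blend one part 10× PBS with 19 parts gel. Blend one part concentrated cells with 20 parts of this mixture, at a density settled in a pilot. These small additions barely dilute the gel.
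5. Place 40–50 µL in each well of a 96-well plate. Overlay to 200 µL with serum-free MammoCult containing 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
6. For qualification only, set up unstimulated and M-CSF/IL-4 controls on plastic from every donor.
7. Add 100 µL of medium on day three.
8. On day six, report CD206-positive fraction and fluorescence intensity within each donor, since the gain varies between people.
9. Measure viability that day with a dead-cell dye, supported by resazurin and ATP. Low ATP alone need not mean death.
10. Measure carrier uptake with and without a competitor such as mannan, because staining does not prove that the receptor mediates entry.

We will also measure CD163 and IL-1β. These cells may lack the former and secrete more of the latter, so we will not describe them as conventional M2a macrophages.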